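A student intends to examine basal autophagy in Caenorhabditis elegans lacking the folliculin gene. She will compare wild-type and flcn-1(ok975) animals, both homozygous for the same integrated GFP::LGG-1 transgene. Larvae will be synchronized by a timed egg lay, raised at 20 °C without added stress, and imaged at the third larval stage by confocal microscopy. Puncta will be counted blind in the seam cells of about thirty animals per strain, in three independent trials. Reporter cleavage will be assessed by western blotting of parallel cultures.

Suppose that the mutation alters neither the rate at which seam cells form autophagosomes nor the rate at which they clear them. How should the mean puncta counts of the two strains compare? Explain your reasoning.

Picture one seam cell. Autophagosomes appear, carry GFP::LGG-1 for a while, and vanish as they fuse with lysosomes and the GFP is quenched. The number we see at steady state is the formation rate multiplied by the average visible lifetime. If the mutation changes neither, that product stays the same, so we need to ask whether anything separates the count from that steady state.

Let's follow the larva. It feeds at 20 °C until it is picked, immobilized and placed under a coverslip, where it has no food and may run short of oxygen. A long wait, especially in azide, could disturb autophagy, and folliculin loss affects AMPK signaling and stress responses. To create a strain difference, though, the wait would have to be long enough to change autophagosome numbers and affect the strains unequally. With ordinary prompt imaging, we are mostly seeing structures formed on the plate, and we have assumed equal rates anyway.

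We might also worry that a timed egg lay matches age rather than stage, since seam cells divide around the molts. But she is imaging both strains at L3, and we have no indication of a systematic offset large enough to matter.

Finally, the cell could make excess reporter and form aggregates that resemble autophagosomes. Both strains are homozygous for the same integrated transgene, so gene dosage is matched. We would need a substantial additional effect on expression or aggregation, and nothing here points to one.

We should therefore expect about the same mean number of puncta per seam cell in both strains, a mutant to wild-type ratio near one, because equal formation and equal clearance give equal standing pools. The western blot samples all expressing tissues, so it need not match exactly, and a difference there would not overturn the prediction for seam cells.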